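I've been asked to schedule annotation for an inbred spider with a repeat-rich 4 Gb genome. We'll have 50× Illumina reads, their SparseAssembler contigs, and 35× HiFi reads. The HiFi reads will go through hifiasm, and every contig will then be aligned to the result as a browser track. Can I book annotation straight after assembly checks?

An unsorted contig set makes me pause. Whenever ambiguous pieces are allowed to decide joins, they can connect the wrong things. With shallow, noisy reads in DBG2OLC, collapsed repeats probably do so, and keeping only single-copy contigs above roughly 300 bp can improve both length and continuity.

But the contigs must be acting as anchors for that to apply. Here, deep and accurate reads overlap each other directly, and the contigs arrive after every join is made.

So I'll leave no slot for contig filtering or comparison runs. I'll assemble directly, do the usual BUSCO and read-mapping checks, load the whole contig set as a track, and book annotation next.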